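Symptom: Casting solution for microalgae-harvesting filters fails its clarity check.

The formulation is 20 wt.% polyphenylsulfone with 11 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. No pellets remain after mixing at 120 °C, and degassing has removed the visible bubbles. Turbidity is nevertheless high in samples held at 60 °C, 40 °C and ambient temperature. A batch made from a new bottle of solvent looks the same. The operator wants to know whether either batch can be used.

Likely cause: The blend loses miscibility as temperature rises. At this polyphenylsulfone content, 10–15 wt.% F127 puts it in a two-phase region extending from 20 °C to the solvent's boiling point, about 200 °C. Neither fresh solvent nor a longer warm soak will take it out of that region.

Remedy: Both batches can probably be recovered by homogenizing them in the cold.

1. With all hot processing finished, gently recombine any layers and cap the vessel tightly.
2. Store it at about −16 °C, initially overnight. A gel at this stage is acceptable.
3. Leave it capped in the room until it reaches 20–25 °C. Apply no heat.
4. Confirm that it is transparent and flows evenly. Repeat with a longer cold period if it fails.
5. Cast without delay using equipment at ambient temperature.

Caution: The recovered solution is metastable, and its working time depends on the slow return of phase separation. Warming it to thin it can bring the turbidity back. Chilling time and shelf life are not established, so monitor a retained sample, particularly after changing polymer grades.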